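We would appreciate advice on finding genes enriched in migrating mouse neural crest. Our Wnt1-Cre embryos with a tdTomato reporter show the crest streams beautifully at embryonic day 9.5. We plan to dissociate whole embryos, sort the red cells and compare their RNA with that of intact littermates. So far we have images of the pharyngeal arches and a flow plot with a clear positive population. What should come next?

Find out what else is red. Wnt1-Cre also labels midbrain and dorsal neural tube. You exclude these by position when imaging, but dissociation removes that information. Flies pose the same problem with breathless, a good tracheal imaging enhancer that labels too many other tissues for one subtracted control to rescue a sort.

First, image entire embryos at high gain at your collection stage and list all labelled tissues. Next, sort small samples at several stringencies. By qPCR, calculate sorted-to-whole-embryo ratios for Sox10 for crest, En1 for midbrain, markers of the remaining red tissues, and an embryonic globin for unlabelled blood.

Persistent globin suggests carryover, so try narrowing the gate. Neural tube or midbrain markers enriched as strongly as Sox10 implicate the label. In that case, use another driver or a second label that overlaps only in crest, and repeat the checks. Do not convert Sox10 enrichment into purity, since the ear primordium expresses it too.

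If the population stays mixed, call it tdTomato-positive and locate your candidates by staining.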